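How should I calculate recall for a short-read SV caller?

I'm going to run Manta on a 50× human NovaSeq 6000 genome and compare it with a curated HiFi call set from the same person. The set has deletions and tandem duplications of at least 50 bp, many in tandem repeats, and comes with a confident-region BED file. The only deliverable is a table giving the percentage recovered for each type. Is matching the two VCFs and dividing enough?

Yes, matching and dividing gives you exactly that table.

Extra work becomes necessary when someone explains the misses, for example by claiming that variants without split reads must have junctions identical to the reference. In human Illumina data, many such junctions are distinctive but have few correct reads across them, so that claim needs its own measurements. Your table only reports how many were recovered, and a missed variant counts the same whatever the reason.

1. Use the same reference build and chromosome names for both call sets, so that coordinates are comparable.

2. Restrict both to the confident regions and apply your 50 bp minimum. Decide beforehand whether only PASS calls from Manta will count.

3. Make the representations compatible. Long-read call sets often describe a tandem duplication as an insertion, while Manta may report the same event as a duplication. Allow those to match, and keep the truth set's classification for the table rows.

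4. Match the calls with a structural variant comparison tool such as Truvari. Choose the breakpoint distance and size similarity tolerances before looking at the results. Exact coordinate matching is too strict, because the same event can be placed at different positions within a repeat.

5. Count each truth variant once. Those with a matching call are true positives (TP), and the rest are false negatives (FN). Keep the tandem repeat variants in the denominator, since they belong to the set you want to recover.

6. Calculate recall as 100 × TP / (TP + FN), once for deletions and once for duplications. Manta calls with no truth match affect precision and do not enter this formula.

Put the truth count, recovered count and percentage in each row, and give the software versions, depth and matching settings in the legend. Title it "Recall against the HiFi call set" and send it off.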